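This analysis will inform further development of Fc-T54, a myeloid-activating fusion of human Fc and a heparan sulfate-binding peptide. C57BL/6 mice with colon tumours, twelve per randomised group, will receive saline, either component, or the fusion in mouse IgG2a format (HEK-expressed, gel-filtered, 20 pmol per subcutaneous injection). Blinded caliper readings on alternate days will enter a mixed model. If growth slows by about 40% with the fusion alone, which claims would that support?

Let's start with what a mouse tumour model relies on: the drug must engage mouse biology roughly as it would ours. This fusion has two binding ends. Heparan sulfate is broadly conserved, so the peptide should find its target. Could swapping the Fc lose the enhanced binding and activation? That would require poor receptor engagement or a hidden peptide, but mouse IgG2a binds activating mouse Fc receptors well and is the usual functional counterpart of human IgG1. Potency may shift, but loss of function is unlikely, and would tend to produce a negative result.

Next, could contaminants slow growth? We are injecting roughly a microgram of gel-filtered, mammalian-expressed protein, so substantial endotoxin or aggregate is unlikely, and similarly prepared Fc controls for shared impurities.

If the direct comparisons with saline and each component hold, we can claim that the murine fusion slows this tumour by about 40% at this dose and outperforms either component alone. That is sound proof of concept for developing Fc-T54. We haven't yet shown that linkage is necessary, which needs an unlinked mixture, or that myeloid cells and Fc receptors mediate the effect, which needs depletion or an Fc-silent version. Survival benefit and human efficacy remain separate questions.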